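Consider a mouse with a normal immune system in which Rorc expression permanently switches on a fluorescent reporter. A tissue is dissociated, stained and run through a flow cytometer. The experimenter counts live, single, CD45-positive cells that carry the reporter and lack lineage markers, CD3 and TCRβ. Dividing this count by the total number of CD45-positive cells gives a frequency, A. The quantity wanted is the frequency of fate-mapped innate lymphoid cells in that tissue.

Let I be the true ILC frequency and T the αβ T cell frequency. Those T cells expressed Rorc in the thymus, so they are also labelled. If a proportion p downregulates CD3 and TCRβ enough to enter the gate, then A = I + pT.

Because T vastly exceeds I, even a small p matters. Suppose T is 100 times I and p is 0.01. Half the gate is then T cells. Excluding both CD3 and TCRβ offers little extra protection, since they leave the surface together.

Separating the terms requires a marker that stays high on these T cells, and CD5 does. Stain it in its own channel, set the boundary with a fluorescence-minus-one control and the sample's T cells, and measure the positive fraction, f, within the gate. Taking the ILCs as CD5-negative, f = pT/A, so

I = A × (1 − f).

Values of f around 0.4–0.8 imply roughly twofold to fivefold inflation. That range is thinly supported, so measure f for every animal and tissue, and report the CD5-negative population with its plot.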